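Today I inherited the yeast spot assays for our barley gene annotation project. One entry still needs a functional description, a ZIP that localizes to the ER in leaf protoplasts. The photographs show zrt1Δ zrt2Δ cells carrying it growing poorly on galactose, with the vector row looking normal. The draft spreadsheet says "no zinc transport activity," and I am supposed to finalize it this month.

Signing that off could label an active transporter as inactive. If it empties ER zinc into the cytosol, the excess might be what slows these cells, even with their uptake genes gone. I'll change the entry to "unresolved."

What would separate that from a protein that is just costly to make? Supplying zinc is tempting, but a worse spot could mean two separate insults. Recovery after removing zinc would be much harder to explain by expression burden.

So I need TPEN, which reaches the cell interior as EDTA largely cannot. I'll spot equal dilutions of both strains on plain galactose and on galactose with 20 µM TPEN, going lower if the vector row fades. The barley row itself has to improve. Two equally miserable rows won't count.

If it recovers, I'll write "consistent with zinc transport into the cytosol," then look for reduced ZRT1 reporter signal and alkaline phosphatase activity. I'm borrowing from slim evidence on an insect protein, and TPEN catches other metals, so I also want a zinc add-back plate.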